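Is a protocol still fair when the sample changes? To map accessible DNA, we let an enzyme tag it, normally at 37 °C. Warming the reaction to 55 °C worsens promoter signal in unfixed nuclei but improves it in fixed ones, possibly because crosslinks protect them. So the standard temperature exaggerates the gap. Any single setting can do this to things with different optima.

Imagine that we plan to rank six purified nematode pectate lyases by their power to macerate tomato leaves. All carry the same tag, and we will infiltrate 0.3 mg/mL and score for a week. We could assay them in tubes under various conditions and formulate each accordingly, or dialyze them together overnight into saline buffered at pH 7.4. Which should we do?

Our enzymes stand where the nuclei stood, and pH replaces temperature. Even one organism's lyases can peak in acid or in alkali, so the common saline would make those peaking far from neutrality look weak.

Choose the first route. Two trial settings won't cover this family, so measure activity on polygalacturonate all the way from pH 3.8 to 10. Dialyze each enzyme into phosphate-free buffer at its optimum, and recheck its concentration. Then infiltrate it beside its own dialysate, with calcium equal throughout, and credit it only with softening beyond that control.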